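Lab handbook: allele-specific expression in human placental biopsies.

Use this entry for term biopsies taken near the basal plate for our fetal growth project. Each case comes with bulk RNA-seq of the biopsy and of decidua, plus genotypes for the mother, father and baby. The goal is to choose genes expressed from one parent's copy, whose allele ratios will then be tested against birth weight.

1. Use sites where the baby is heterozygous and the mother homozygous, and score bias as twice the maternal read share minus one. At these sites, her cells add only the maternal allele.
2. Subtract c × r, where r is the decidua-to-biopsy expression ratio and c is fitted from biallelic genes, whose bias approximates c × r. Drop genes with r above 3 and novel blood-enriched genes. This handles average decidua and blood only.
3. Look up every new maternal candidate in spatial single-cell data, however strong its bias. Maternal cells touching extravillous trophoblast enter the biopsy but are scarce in bulk decidua, so their genes slip through step 2 even when overall ratios balance. Expression there makes the biopsy ratio uninterpretable.
4. Confirm the bias in isolated trophoblast that matches the baby's genotype. This is the deciding test, because merely detecting the transcript in trophoblast says nothing about which copy is active.
5. Leave unconfirmed genes out of the birth weight analysis and record their fetal allele usage as unknown. Their ratios could simply track how much maternal tissue adhered.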